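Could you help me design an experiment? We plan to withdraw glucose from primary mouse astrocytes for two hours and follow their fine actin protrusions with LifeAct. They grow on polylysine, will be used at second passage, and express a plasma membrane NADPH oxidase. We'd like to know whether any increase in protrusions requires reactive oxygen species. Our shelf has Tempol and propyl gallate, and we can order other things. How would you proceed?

I'd first write down what each candidate reagent produces. Your hypothesis covers a chain of related molecules, and speeding up one link depletes the earlier member while supplying the later one. That blocks a response only if the earlier member is the messenger.

Your oxidase can release superoxide outside the cell, where it largely stays. Both of your compounds can mimic superoxide dismutase, yielding H₂O₂, which gets in much more easily. This probably explains why starved U2OS cells grow even more filopodia in 20 µM propyl gallate. Astrocytes may differ, but you could have two antioxidants fail for one reason, and mistake their agreement for strong evidence against oxidant signalling.

Order catalase, so that you can destroy the peroxide. Start by seeing whether a nontoxic dose of H₂O₂ induces protrusions in fed astrocytes. U2OS cells take 0.2 mM for two hours, but work up from well below that. Check that 60 µg/mL catalase blocks your chosen dose, adjusting if necessary, and then withdraw glucose with active enzyme, heated enzyme or none. Suppression by active catalase, together with induction by peroxide, would implicate extracellular H₂O₂. Use propyl gallate only as a supporting test, in fed, starved and catalase-treated starved cultures, asking whether the enzyme abolishes any enhancement.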